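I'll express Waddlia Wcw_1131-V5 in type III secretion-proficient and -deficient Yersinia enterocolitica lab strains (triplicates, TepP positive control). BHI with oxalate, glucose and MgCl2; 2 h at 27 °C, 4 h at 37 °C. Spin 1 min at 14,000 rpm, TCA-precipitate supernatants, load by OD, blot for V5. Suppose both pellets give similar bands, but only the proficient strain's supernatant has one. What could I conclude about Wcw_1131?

The Yersinia assay was built around Yops, and it relies on an accessible N-terminal signal and a protein that can unfold for export. A Waddlia protein might lack its own chaperone or be poorly recognized, but those problems would give a false negative. These signals often work across species, as with chlamydial TepP, and your band would indicate that Wcw_1131 is compatible enough.

The more relevant risk is leakage, because calcium depletion at 37 °C stresses the secreting strain differently from the mutant. However, that response is mainly growth arrest, with little lysis. With similar pellet signals and OD-matched loading, a clear band in only one supernatant would require substantially more lysis or cell carryover in that strain. This is unlikely unless the band is barely detectable, and reprobing for a cytoplasmic protein such as DnaK would check it.

Provided TepP behaves as expected, you could conclude that Wcw_1131-V5 is secreted by Yersinia in a type III-dependent manner, and that poor expression does not explain its absence from the mutant's supernatant. That makes it a good candidate Waddlia effector. Secretion by Waddlia itself and delivery into host cells would still need evidence from infected cells.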